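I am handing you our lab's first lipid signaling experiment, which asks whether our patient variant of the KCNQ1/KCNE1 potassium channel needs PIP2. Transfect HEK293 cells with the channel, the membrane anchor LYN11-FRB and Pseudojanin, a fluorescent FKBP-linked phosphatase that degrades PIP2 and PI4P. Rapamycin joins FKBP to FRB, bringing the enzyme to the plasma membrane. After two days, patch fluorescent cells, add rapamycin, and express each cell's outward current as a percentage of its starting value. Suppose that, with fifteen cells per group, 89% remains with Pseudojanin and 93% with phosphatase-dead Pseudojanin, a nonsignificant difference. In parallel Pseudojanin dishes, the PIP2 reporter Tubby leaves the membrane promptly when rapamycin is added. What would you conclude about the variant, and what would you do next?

The tempting reading is that the variant works without PIP2. That requires both that the lipid fell and that the starting current came through the variant.

Failed rapamycin or an inactive enzyme is unlikely, because Tubby leaves the membrane. Whole-cell dialysis could remove soluble enzyme from patched cells only, but such a large protein should escape slowly, making nearly complete failure less plausible. A direct drug effect or ordinary rundown is limited to about 7% by the dead-enzyme group.

Pseudojanin, however, is an active phosphatase throughout the two days of expression. Rapamycin only relocates it. Cytosolic enzyme still encounters the membrane, and choosing visibly fluorescent cells favors high doses. It could therefore have lowered PIP2 before recording began, though labs have had mixed results on this effect. Tubby's initial membrane position argues against total depletion, but enough lipid to hold a reporter need not be enough to open a channel, especially a variant with weakened binding.

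If the channel were already silent, there would still be something to measure, since HEK293 cells are known to have native outward potassium currents. Expressing each cell as a percentage of itself would make a small, insensitive background current look just like a large, healthy channel current in the dead-enzyme group. Thus 89% and 93% could arise even from an unusually PIP2-dependent variant. A variant that never conducts would give the same result.

These possibilities predict different raw recordings. Prior suppression gives large, slowly activating KCNQ1/KCNE1 currents with dead enzyme but little with active enzyme. A nonfunctional or unexpressed channel gives little in either. Real resistance to this depletion gives substantial slow currents in both, persisting after rapamycin.

No conclusion about PIP2 independence is justified yet. That judgment is firm, while prior suppression remains a serious but unproven risk. The next step is to reopen the existing traces and compare the groups before rapamycin, using absolute current density of the slow component and its tail. If the variant conducts, test it beside wild type using a voltage-sensitive phosphatase, which stays largely inactive until strongly depolarized.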